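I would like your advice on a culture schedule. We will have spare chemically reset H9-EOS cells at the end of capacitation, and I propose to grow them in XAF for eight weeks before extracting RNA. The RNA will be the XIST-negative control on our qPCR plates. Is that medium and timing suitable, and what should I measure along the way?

Yes, both are suitable. Long expansion in XAF causes trouble when an experiment needs cells that retain their inactive X marks. Reset and capacitated cultures lose those marks faster in XAF than in E8, so such work calls for E8 and an early harvest. You want RNA without XIST, and bulk XIST disappears from these cells after about seven weeks in XAF. In E8, it would still be near its three-week level at that point, which would spoil your control.

Save some RNA at the end of capacitation as a positive reference. Expand in XAF as you normally would, and run XIST qPCR every few passages to follow the decline. At eight weeks, confirm that XIST is absent while a housekeeping transcript amplifies normally, with the positive reference on the same plate. There is no need to add an XACT assay, because its bulk level differs little between eroded and freshly capacitated cultures.

Go ahead with eight weeks in XAF, and store the verified RNA in aliquots.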